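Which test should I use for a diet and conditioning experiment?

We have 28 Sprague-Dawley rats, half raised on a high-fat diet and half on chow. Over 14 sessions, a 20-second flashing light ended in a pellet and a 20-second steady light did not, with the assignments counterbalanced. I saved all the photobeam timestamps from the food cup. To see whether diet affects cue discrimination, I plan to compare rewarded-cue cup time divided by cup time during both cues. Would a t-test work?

Your choice of outcome matters more than your choice of test. That ratio credits rats that sit and wait, but can overlook those that dart in repeatedly or just turn up promptly. Such habits vary even within a group and can shift across sessions, so you could mistake a habit for a diet-induced impairment.

I would publish entries, percentage time and latency, plus a score tailored to each rat:

1. Express latency as 20 seconds minus the time to first entry. Set all three measures to zero on empty trials, and decide beforehand how to score a head already in the cup.
2. Stack one rat's trials from both lights and all 14 sessions, and z-score each measure.
3. Run PCA on that rat alone, keeping PC1 with stronger approach positive. Repeat for every rat, so each gets its own weights.
4. Put the cue-by-session means into a mixed ANOVA and examine diet × cue and diet × cue × session.

Plot individual scores against the raw curves, since PC1 can pick up drift across days. If diet changes overall responding, look for that in the raw measures, because z-scoring removes it.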